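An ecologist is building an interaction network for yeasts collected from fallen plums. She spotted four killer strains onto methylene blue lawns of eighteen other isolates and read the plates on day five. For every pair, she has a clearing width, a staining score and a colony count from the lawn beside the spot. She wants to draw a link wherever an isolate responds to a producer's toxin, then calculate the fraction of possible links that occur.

Start from what generates each measurement. Clearing requires reduced growth, blue staining reflects dead cells, and counts fall when fewer cells form colonies. A cell that elongates while growing normally triggers none of them. Therefore:

Responding pairs = pairs with inhibition or death + pairs with only a nonlethal response.

All three readouts estimate the first term, so even perfect agreement can leave links missing.

To look for the second, she should keep the plates and watch for late, white, raised halos. Timing is poorly established, so a known halo-forming pair should set the endpoint. She should then count cells from the halo, or beside the spot if there is none, and calculate E = elongated cells / normal cells, using one fixed shape criterion.

Nutrition and temperature also affect E, so she needs it for distant lawn and for lawn beside the toxin-cured producer. A shape link requires E to exceed both across about ten independent replicates.

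She can then divide the linked pairs by 72. Nobody knows how common shape responses are, so no correction factor can replace looking.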